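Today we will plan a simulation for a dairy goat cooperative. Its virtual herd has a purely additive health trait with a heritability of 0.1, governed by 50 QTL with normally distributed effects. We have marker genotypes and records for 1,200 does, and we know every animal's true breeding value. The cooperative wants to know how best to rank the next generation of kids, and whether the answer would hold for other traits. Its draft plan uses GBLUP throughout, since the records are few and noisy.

That plan omits a serious contender. With about 50 QTL, a tuned random forest can beat GBLUP on an additive trait, and few records and low heritability favour it.

Consider why. A locus with allele frequency p and effect a contributes a variance of 2p(1−p)a². With normal effects and U-shaped frequencies, a handful of our loci carry much of the total. Trees can concentrate on nearby markers, which probably explains their advantage. GBLUP gives all markers the same prior variance and gains almost nothing from sparsity.

First, and most importantly, vary QTL number, using 50, 100 and 5,000. Forest accuracy falls as QTL are added, while GBLUP's barely moves. Expect a modest forest lead at 50, none by 100, and GBLUP ahead at 5,000. Cross these with heritabilities of 0.1 and 0.5 and reference sizes of 1,200 and 10,000, nesting smaller QTL and animal sets within larger ones.

Second, tune on a separate replicate. Then fit every model to the same 20 or so replicates and predict a later generation.

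Third, correlate predictions with true breeding values. Within each replicate, subtract GBLUP's accuracy from the forest's. For each scenario, report the mean difference and its standard error, which is the standard deviation of the differences divided by the square root of the replicate count.

Fourth, regress true on predicted values. Expect a slope near one for GBLUP and above one for the forest, whose predictions are compressed even when it ranks better.

Finally, check surprises. The forest may predict kids better than training does because it fits the does' residual noise. Retraining on true breeding values should reverse that.

These thresholds rest on one simulation design, so check them with your own markers, linkage disequilibrium and effect distribution. Include Bayesian variable selection, which also exploits sparsity, before calling the forest best.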